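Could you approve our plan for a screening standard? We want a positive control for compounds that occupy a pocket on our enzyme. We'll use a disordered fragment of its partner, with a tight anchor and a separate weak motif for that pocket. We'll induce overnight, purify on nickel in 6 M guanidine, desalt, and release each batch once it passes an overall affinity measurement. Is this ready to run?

Your standard passes through an unfolded state, and its release test measures something other than its job. Molecules taken out of their natural arrangement can keep some contacts and lose others. Certain antibodies to HIV, for example, are poorly captured by an isolated envelope subunit, possibly because they prefer the assembled envelope.

Here the vulnerable arrangement is probably local structure that lets both motifs engage together. The anchor can bind without it, so a batch could pass and still fill the pocket poorly, flattering every compound compared with it. In the one protein pair behind this warning, expect overall binding to weaken a fewfold and pocket competition some tens of times.

So change the plan first. Predicted disorder doesn't guarantee recovery after desalting. Lyse cold with lysozyme and purify natively, using 10, 20 and 250 mM imidazole for lysis, washing and elution, with no denaturant or heat. Release batches on competition against a pocket-specific fluorescent probe, looking for a competition constant close to the overall dissociation constant.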